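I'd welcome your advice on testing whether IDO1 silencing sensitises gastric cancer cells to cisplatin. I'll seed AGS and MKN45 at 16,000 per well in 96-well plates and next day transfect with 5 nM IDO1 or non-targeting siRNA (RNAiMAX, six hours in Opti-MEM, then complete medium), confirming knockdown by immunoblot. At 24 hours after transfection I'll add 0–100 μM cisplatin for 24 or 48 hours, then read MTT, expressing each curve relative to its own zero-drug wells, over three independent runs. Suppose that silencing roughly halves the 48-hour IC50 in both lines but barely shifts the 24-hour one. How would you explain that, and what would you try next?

The two readings catch different stages of both treatments. An siRNA lowers its message within about a day, but protein depletion often takes 48–72 hours. Cisplatin forms adducts within hours, whereas the resulting death develops over one to three days. The first reading therefore mostly captures rapid, high-dose injury begun during partial knockdown. The second allows fuller knockdown to influence whether moderately damaged cells recover.

Toxicity from the siRNA could conceivably masquerade as sensitisation. However, 5 nM is a low dose, the non-targeting arm shares the transfection, and each curve has its own baseline. If silencing independently killed 20% of cells, it would multiply every reading by 0.8 and leave the IC50 unchanged. Halving it requires an interaction with the drug or a distortion of the readout.

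Crowding could supply such a distortion. With rough doubling times of 24–30 hours, 16,000 cells could exceed 100,000 by the final reading, enough to reach confluence and flatten the MTT response. A ceiling shared by both arms would raise both IC50s similarly. Producing a twofold difference would require something like a third to a half fewer cells in the silenced arm, in both lines. Nothing given suggests so large a growth defect, although it merits checking at a lower density, since saturated absorbances could hide it.

The likeliest explanation is therefore real but delayed sensitisation, reflecting the time needed for IDO1 depletion and cisplatin-induced death. Next, blot at 24, 48 and 72 hours after transfection, and start cisplatin at 48 hours, seeding roughly 4,000 cells per well. A shift appearing after only 24 hours of drug would implicate knockdown timing, while a persistent lag would implicate slow death. Confirm specificity with a second siRNA or rescue, and confirm killing with annexin V or colony formation.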